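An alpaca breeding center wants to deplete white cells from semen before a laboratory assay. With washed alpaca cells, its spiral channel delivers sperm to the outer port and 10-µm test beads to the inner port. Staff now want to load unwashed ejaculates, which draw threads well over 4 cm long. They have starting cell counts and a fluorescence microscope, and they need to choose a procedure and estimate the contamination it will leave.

**1. Most people would dilute 50-fold and run the sample once. Why might that fail?**

Dilution may leave gel-like material that is thought to displace large particles from the inner wall. Most of them can then enter the sperm port, while the sperm stream looks entirely normal.

**2. What should the staff do?**

They should add fluorescent 10-µm beads to a diluted test sample and schedule four passes at the washed-cell flow rate, rerunning only the outer output. The opening one or two mostly prepare the fluid for later separation. Volume halves each time, so a sixteenth of the input must exceed the dead volume. Sperm counts, bead counts and imaging should follow each pass. Beads that never move back inward call for greater dilution or prewashing.

**3. Can the first pass predict final contamination?**

It cannot, because bead retention drops as focusing recovers. Carryover is c1 × c2 × c3 × c4, with each retained fraction measured separately. Applying this to alpacas extrapolates from limited human work, so staff should also count real white cells.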